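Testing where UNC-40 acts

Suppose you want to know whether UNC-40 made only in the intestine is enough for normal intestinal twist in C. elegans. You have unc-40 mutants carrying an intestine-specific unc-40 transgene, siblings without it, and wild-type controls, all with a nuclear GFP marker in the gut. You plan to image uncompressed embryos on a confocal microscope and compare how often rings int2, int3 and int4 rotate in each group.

A quick count of rings with dorsal and ventral nuclei could credit the transgene with a rescue it never achieved, or leave you with hardly any defect to rescue. In unc-40 embryos, nuclei can look normally placed in rings whose outlines show defective rotation. How often this happens has not been measured, but the rotation defect itself is severe. Judged by membranes, about four in five wild-type embryos complete rotation of all three rings, and almost no mutants do. The test must therefore rest on cell boundaries.

1. Introduce an intestinal membrane reporter into all three groups.

2. Mount embryos without compression and match their stages within 393–441 minutes of development. Allow for muscle movements, which begin at about 409 minutes.

3. Collect a high-resolution confocal stack through the anterior intestine. An mCherry membrane reporter needs strong illumination, so plan on one such stack per embryo.

4. Make transverse projections of int2, int3 and int4, and compare the cell boundaries with the midlines. Rotation is complete when the originally right cell is roughly centred under the dorsal midline and the left cell over the ventral midline.

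5. Confirm that most wild-type controls pass for all three rings before interpreting the other groups.

6. In additional embryos, use lower-intensity time-lapse imaging to follow the left and right cells from before rotation. You should be able to keep track of each cell throughout, and wild-type int2 should consistently turn clockwise as viewed from the front.

7. Record direction separately from extent. In roughly a third of mutant embryos int2 still rotates fully, but usually counterclockwise, so a completed turn alone does not show rescue.

Conclude that intestinal UNC-40 supports normal twist only if the transgene brings both three-ring completion, scored by membranes, and clockwise int2 rotation close to wild-type levels.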